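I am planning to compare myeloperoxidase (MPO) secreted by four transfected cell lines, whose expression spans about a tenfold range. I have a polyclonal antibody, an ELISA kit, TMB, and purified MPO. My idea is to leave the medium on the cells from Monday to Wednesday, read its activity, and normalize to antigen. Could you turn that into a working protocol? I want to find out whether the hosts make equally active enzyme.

Put catalase in the medium from Monday onward. Your cells generate hydrogen peroxide, as does medium under light, and this destroys MPO activity for good without removing its ELISA signal. Your poorest producer will probably lose the largest share, and a host making excellent enzyme could finish last. Protection that begins on Wednesday cannot recover that loss.

First, establish the dose. Try a series around 0.5 µM in each host, using complete growth medium and keeping light out. That concentration is tolerated, but the best one is not established. Choose a single dose at which more catalase no longer improves specific activity in any host.

On Monday, set up all four lines under those conditions, alongside matching cultures without catalase and untransfected cells with it. On Tuesday, harvest and refeed with fresh catalase-containing medium. Harvest again on Wednesday. Give each collection 50 nM catalase and 1 mM PMSF, pellet the debris, and keep the supernatant at −80°C. If you combine days, do so the same way for every host.

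Should a sample be too dilute, take about 7 mL, double its volume with catalase-containing buffer at pH 7.3, and adsorb it to 50 µL of SP-Sepharose. Follow with a 200 mM NaCl wash, a 1 M NaCl elution, and dialysis.

Do not put TMB straight into medium, where catalase would use up the reagent's peroxide and serum would interfere. Coat a high-binding plate with your antibody at 2 µg/mL, capture the MPO, wash, and allow 30–45 minutes with TMB. Use different wells for the ELISA, as this reaction can destroy antigen.

Prepare both curves from your purified MPO, at about 4–250 ng/mL for activity and 0.5–30 ng/mL for ELISA. Percent relative specific activity is 100 × active MPO / total MPO.

Look for protected values close to the standard. Attribute any host difference that catalase eliminates to peroxide, and suspect the enzyme itself only if the difference holds at a saturating dose.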